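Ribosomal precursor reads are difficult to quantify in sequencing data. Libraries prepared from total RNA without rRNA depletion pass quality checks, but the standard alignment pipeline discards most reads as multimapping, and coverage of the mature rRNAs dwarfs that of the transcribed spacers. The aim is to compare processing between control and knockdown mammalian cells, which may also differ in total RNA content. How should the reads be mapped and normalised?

Map the reads to a single rDNA repeat and compare ratios between regions of the precursor within each sample. This removes most multimapping and makes the processing comparison independent of RNA content per cell.

1. Build a reference containing one rDNA unit, such as human U13369.1 or mouse BK000964.3. Ideally, add it to a genome with the other rDNA copies masked. Mapping to the unit alone is adequate for a first look.
2. Align with Bowtie2, or STAR with splicing disabled. Keep duplicates unless you have UMIs, because identical reads are expected at this depth, and lift any depth cap in the coverage tool.
3. Count sense-strand reads in windows between known cleavage sites in the 5′ ETS, ITS1, ITS2 and 3′ ETS. Also count reads spanning each site, which must come from uncleaved molecules. Plot coverage on a log scale, and sequence deeper if key windows have fewer than a few hundred reads.
4. Express each window relative to total spacer reads to show which segments persist. Ratios to the region upstream of the first 5′ ETS cleavage give an approximate comparison with primary transcript, provided that cleavage is unaffected. Avoid relying on library size or mature rRNA, since the knockdown may deplete 18S or 28S.
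5. Compare log ratios across at least three biological replicates, for example with limma. Always compare the same ratio between conditions, because GC bias strongly distorts coverage along the repeat.

For amounts per cell, add a spike-in to equal numbers of cells before extraction. A fixed proportion of Drosophila cells or synthetic RNAs will work, with their sequences included in the reference. Spiking per microgram of RNA erases the difference you want to measure. Existing unspiked libraries support only relative conclusions, although RNA yield per cell gives a rough correction.

Short reads cannot distinguish intermediates that share the same spacer, so confirm the main changes by northern blot with ITS1 and ITS2 probes.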